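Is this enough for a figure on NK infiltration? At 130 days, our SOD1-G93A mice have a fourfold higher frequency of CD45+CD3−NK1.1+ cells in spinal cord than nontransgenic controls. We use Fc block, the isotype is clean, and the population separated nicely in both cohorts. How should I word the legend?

For now, write: "CD45+CD3−NK1.1+ cells were fourfold more frequent in diseased cord. This population may include microglia, macrophages and other innate lymphoid cells as well as NK cells."

Your controls address nonspecific binding, but an antibody can bind correctly to a cell you didn't intend to count. Once these mice develop symptoms, NK1.1 can appear on microglia and on CD45-high F4/80+ cells. Raised microglial Klrb1c, the NK1.1 transcript, points to actual expression. Even "innate lymphoid cells increased" would overstate your data.

To claim more, run a cohort with CX3CR1, F4/80, NKp46 and CD49b added. First separate microglia (CD45-intermediate CX3CR1+) and other myeloid cells (CD45-high with CX3CR1 or F4/80). Score NK cells among what remains as CD3−NK1.1+NKp46+CD49b+.

For each compartment, multiply its cell count by the fraction above its own NK1.1 background. Divide its disease-minus-control difference by the total difference to get its share of the rise.

Published results are mixed, so your NK cells may truly increase. See whether the rise survives myeloid exclusion, then confirm it with NKp46 histology.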